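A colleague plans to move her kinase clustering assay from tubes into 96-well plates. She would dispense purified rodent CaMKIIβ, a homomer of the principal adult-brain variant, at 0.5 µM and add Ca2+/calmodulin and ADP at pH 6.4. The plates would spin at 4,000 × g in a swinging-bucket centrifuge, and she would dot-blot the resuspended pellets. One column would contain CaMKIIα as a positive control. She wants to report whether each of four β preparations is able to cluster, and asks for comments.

The plate centrifuge is the weak point. With this material, induction barely raises the pellet even at 16,000 × g, whereas the rise is clear at 100,000 × g. There is no reason to expect a still gentler spin to do better, so four sound preparations could all be marked as failures. The α column offers no protection, because α can give a strong result in a spin that misses β. Slower-settling β clusters are one possible explanation, but that is unproven.

She should use ultracentrifuge tubes and proceed as follows.

1. Pre-clear each stock for 45 min at 100,000 × g and 4 °C, and keep the supernatant.
2. Make a buffer of 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20.
3. Incubate 0.5 µM kinase in it with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP for 5 min at room temperature.
4. Give each preparation a non-induced control at pH 7.4 with 50 mM EGTA, leaving out calcium, calmodulin and ADP. Add an EGTA control at pH 6.4 too, since the first one reports background only in its own buffer.
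5. Centrifuge reactions and controls at 100,000 × g for 30 min at 4 °C. If she wants an isoform comparison, she should include α and spin duplicates of both proteins at 16,000 × g.
6. Immunoblot pellets and supernatants, and express each induced pellet relative to its control from the same force.

She should expect β to respond less than α even in the ultracentrifuge, so matching α must not be the pass mark. I recommend dropping the plate spin and scoring each preparation by its increase over its own controls at 100,000 × g.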